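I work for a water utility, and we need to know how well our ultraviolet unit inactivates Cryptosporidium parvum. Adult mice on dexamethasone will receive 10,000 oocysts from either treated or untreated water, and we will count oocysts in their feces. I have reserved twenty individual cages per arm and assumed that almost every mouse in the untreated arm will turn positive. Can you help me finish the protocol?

Rebook the animals into cages of four. Nearly universal shedding is a fair expectation for grouped mice, but around four in ten isolated mice may stay negative, and output can be many times lower. Negatives after ultraviolet treatment would then say much less about your unit.

Randomly assign whole cages from one shipment to each water sample, and never mix arms within a cage. Identify each animal and sample it repeatedly, using a clean beaker for about ten minutes before returning it.

Cagemates can infect each other, so judge the presence of infectivity by cage. For intensity, average each mouse's counts, retain zeros, and compare cage means of log(mean + 1). Multiply the sample size for independent mice by 1 + 3ρ, trying several values of the within-cage correlation ρ.

Evidence for the housing effect is narrow and does not cover disinfection assays. Run an untreated pilot in fours first, and confirm some microscopy results, including negatives, by quantitative PCR. Credit the unit only if the concurrent untreated arm sheds as planned.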